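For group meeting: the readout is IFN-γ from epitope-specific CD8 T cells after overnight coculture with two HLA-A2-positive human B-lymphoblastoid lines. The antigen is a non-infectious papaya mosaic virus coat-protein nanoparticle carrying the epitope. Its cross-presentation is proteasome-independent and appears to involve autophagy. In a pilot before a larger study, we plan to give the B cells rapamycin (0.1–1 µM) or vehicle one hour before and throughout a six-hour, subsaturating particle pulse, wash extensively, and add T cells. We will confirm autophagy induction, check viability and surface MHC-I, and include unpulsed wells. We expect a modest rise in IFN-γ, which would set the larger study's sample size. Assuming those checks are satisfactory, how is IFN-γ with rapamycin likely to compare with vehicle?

The expected rise requires autophagy to limit the rate of cross-presentation. A subsaturating pulse leaves room for an increase, but involvement of autophagy does not mean that more will help, particularly in lymphoblastoid cells with substantial basal activity. Any gain is therefore likely to be small.

Satisfactory checks would dispose of failed induction, B-cell death and loss of surface MHC-I, while unpulsed wells would reveal antigen-independent stimulation. However, IFN-γ reports presentation fairly only if the T cells are equally responsive in both arms. None of these checks establishes that, since unpulsed wells have essentially no response to suppress.

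The comparison thus depends on whether washing removes the drug. Rapamycin is lipophilic and binds tightly to abundant intracellular FKBP12. Washing clears the medium, but B cells loaded for seven hours retain a reservoir that can pass to T cells overnight. For illustration, if just 0.2% of the drug in a 1 mL treatment reached a 200 µL coculture, the total concentration would be 1–10 nM. Rapamycin inhibits T-cell mTORC1 at around 1 nM or below, so even extensive washing offers no assured margin.

Such carryover would tend to reduce IFN-γ production, and continued mTOR inhibition in the B cells could also weaken their stimulatory capacity. Cytokine release by established effectors is less sensitive than proliferation, so suppression may be only partial. Even that could cancel or reverse a modest gain in presentation, leaving the larger study sized on a mixture of opposing effects.

Separating them requires a stimulus that bypasses processing. The pilot should include B cells treated with each rapamycin dose or vehicle, loaded with a subsaturating amount of the minimal epitope peptide, and washed identically. A reduced response in those wells would reveal suppression unrelated to particle processing and make the raw particle difference unsuitable for setting sample size.

IFN-γ with rapamycin is therefore more likely to be lower than with vehicle, or little changed, than to show the expected rise, even if cross-presentation itself improves.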